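# A weakened kinase can still give a fully repressed reporter

When you mutate a sensor kinase to test a structure, you usually expect a loss of activity to show at least partly in a downstream reporter. Wild-type output is then taken to mean that the residue matters little. But a mutant with a clear biochemical defect can look normal in cells.

This happens with CqsS, a *Vibrio harveyi* quorum-sensing receptor whose kinase activity represses bioluminescence at low cell density. The purified ATP-site variants H324A and S374A autophosphorylate far less than wild type, yet when expressed from a plasmid they fully repress light in cells lacking the native LuxN, LuxPQ and CqsS receptors. The ATP-lid variant K371A is also weakened and still represses light. The biochemical evidence is reproducible gel bands rather than measured rates. Whether this holds at the native locus, with the other receptors present, or in other kinases isn't established.

The reporter is still right for finding dead kinases. Variants with no detectable autophosphorylation, such as N320A, E191A and N316A, fail to repress light. Confirm expression in such cases, because a missing receptor also leaves cells bright. The reporter also catches variants that no longer respond to the autoinducer, such as W33F and F158A.

Repression requires an active CqsS kinase, so the likely reason the weak variants look normal is that their remaining activity is enough to drive the full response. Alternatively, cellular ATP levels or the native membrane could largely rescue a defect seen with purified protein.

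Whichever is true, assay autophosphorylation directly alongside the reporter. Incubating purified CqsS variants with [γ-32P]ATP reveals defects that the reporter misses. It requires membrane-protein purification and radiolabel, and it does not give activity in cells.

Before relying on a reporter for a screen, check whether it distinguishes a known weak variant from wild type, with an inactive mutant as a control. If it does not, the first thing to try is lowering receptor expression, although whether this exposes the defect isn't established. Compare all three at native and reduced expression, and screen under a condition where the weak variant separates from wild type. If it never separates, assay the normal-looking mutants directly at both low and millimolar ATP. Rescue points to assay conditions, while a persistent defect leaves both reporter masking and membrane rescue possible.

If a mutant looks normal in cells but weak in the direct assay, call it "impaired in vitro." If you have only a normal reporter result, run the direct assay before calling the residue unimportant.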